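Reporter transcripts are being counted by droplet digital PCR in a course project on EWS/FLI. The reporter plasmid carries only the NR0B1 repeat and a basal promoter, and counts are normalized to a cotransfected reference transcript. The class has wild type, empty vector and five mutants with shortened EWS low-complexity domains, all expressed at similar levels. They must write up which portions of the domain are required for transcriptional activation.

Question 1. If a mutant gives background counts, is the missing portion essential?

Answer. That shows only that the mutant fails on the repeat alone. It could still equal wild type on the native promoter and activate some cellular targets. Precise counting cannot make up for missing promoter context.

Question 2. What measurement should accompany this one?

Answer. Assay all five on a second reporter carrying about 1.6 kb of native NR0B1 promoter, with the identical repeat and the transcription start site. Add a complete EWS-domain deletion and repeat-free reporters. Divide normalized counts by empty-vector counts, normalized likewise, to get F. Report (F_mutant − 1)/(F_wild-type − 1) for each design without averaging, using replicates of the complete deletion to define background.

Question 3. How should a mutant that works only on the native promoter be described?

Answer. Call it context-dependent, and credit the repeat only if removing it reduces induction. Support for this pattern is limited and does not establish it for truncations, so check many endogenous targets after knockdown and rescue, using wild type as the benchmark.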